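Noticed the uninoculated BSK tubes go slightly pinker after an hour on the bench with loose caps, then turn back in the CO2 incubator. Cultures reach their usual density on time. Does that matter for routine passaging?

No, that doesn't matter for routine passaging. BSK contains bicarbonate, so with a loose cap it loses CO2 to room air, the pH rises a little, and the phenol red turns pinker. Back in the incubator, the CO2 dissolves again and the colour returns. Cultures reaching their usual density on time is good evidence that the brief shift is harmless.

Carry on as you are, and just tighten the caps while tubes are on the bench, loosening them again in the incubator if that's your normal practice. Store medium tightly capped with little headspace, which limits the same drift over weeks.

The one time to control it more closely is an experiment on pH-sensitive gene expression, such as OspC induction. For that, equilibrate the medium in the incubator beforehand and keep bench time similar across samples.

Yellowing in dense cultures is normal acid production, whereas an uninoculated tube that turns yellow or cloudy is probably contaminated and should be discarded.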